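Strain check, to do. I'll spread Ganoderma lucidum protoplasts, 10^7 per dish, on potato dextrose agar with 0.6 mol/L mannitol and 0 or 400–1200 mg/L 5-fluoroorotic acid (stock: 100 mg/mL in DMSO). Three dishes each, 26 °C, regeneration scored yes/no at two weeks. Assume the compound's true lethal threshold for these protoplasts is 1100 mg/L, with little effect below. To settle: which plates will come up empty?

A wrong answer here could look perfectly sound: the drug-free plates regenerate, the highest dose is empty, and the killing is credited to 5-fluoroorotic acid. Working backwards, the step that a plain zero-dose plate cannot see is the addition of solvent, since DMSO rises along with the drug. The 100 mg/mL stock gives 0.4% DMSO by volume at 400 mg/L and 1.2% at 1200 mg/L.

To empty a dish, however, that solvent would have to stop essentially every viable protoplast for two weeks. Even at a rough regeneration efficiency of 0.1–1%, each dish holds 10,000 to 100,000 potential colonies, so losing 90% would still score as yes. Fungi generally tolerate about 1% DMSO with at most modest slowing, and complete inhibition usually takes several times more. Protoplasts may be somewhat more sensitive, but a solvent-induced blank is unlikely. Adding 1.2% DMSO to a drug-free plate would document this cheaply.

The opposite error would be a spontaneous resistant colony turning a lethal plate into a yes. The relevant population is the fraction that can regenerate, and at a rough mutant frequency of one per million or less, that gives at most about 0.1 mutant per dish. The usual resistant mutants also need uracil, which has not been added, and their recessive resistance would be masked in a dikaryon. An isolated colony is possible, but it would look quite different from general regeneration.

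The plates expected to come up empty are therefore those at or above 1100 mg/L: all three at 1200 mg/L, and those at 1100 mg/L if that dose is included. The drug-free plates and all doses below the threshold, including 400–1000 mg/L, should regenerate. The empty plates can reasonably be attributed to 5-fluoroorotic acid.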